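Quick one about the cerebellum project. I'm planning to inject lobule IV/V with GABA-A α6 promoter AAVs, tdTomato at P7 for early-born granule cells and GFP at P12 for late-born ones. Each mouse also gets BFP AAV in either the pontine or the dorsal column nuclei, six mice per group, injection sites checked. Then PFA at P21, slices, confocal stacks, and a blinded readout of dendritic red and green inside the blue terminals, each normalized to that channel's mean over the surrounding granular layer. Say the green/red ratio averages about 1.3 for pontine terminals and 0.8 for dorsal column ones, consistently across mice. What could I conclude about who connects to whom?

You could conclude that the two pathways sample granule cells differently by birth order. In lobule IV/V at P21, pontine terminals are biased toward late-born cells relative to dorsal column terminals, which lean toward early-born ones. The difference in green/red ratio is about 1.6-fold, and it describes a preference, with both pathways contacting both populations.

I did wonder whether GFP and tdTomato fill dendrites differently, especially with five days less expression time for GFP. But both groups get the same proteins on the same schedule, so any such bias multiplies both ratios by the same factor and cancels when you compare them. Normalizing to the surrounding layer also takes care of overall brightness and local labelling density. To create your result, a protein would have to enter dendrites differently depending on which nucleus received BFP, and there is no good reason to expect that. A shared bias could move the neutral point away from exactly 1, so report the contrast between pathways, with the mouse as your statistical unit.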